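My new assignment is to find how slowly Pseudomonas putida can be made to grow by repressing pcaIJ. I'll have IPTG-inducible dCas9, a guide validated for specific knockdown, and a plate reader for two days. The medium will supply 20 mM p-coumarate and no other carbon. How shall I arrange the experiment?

Most people would question the guide first, but it is already validated. What bothers me is that I'm imposing a cost on cells that will be competing with each other. Whichever ones pay least should leave the most descendants. I remember that when bacteria record a protein's binding sites as mutations, prolonged induction can reduce the signal, probably because the marked cells get outgrown.

My counterpart to their unmarked competitors would be cells with little knockdown. If I induce during lag, they might come to dominate, and I'd report too high a floor for growth. That mechanism is conjecture, but for this operon early exponential induction can give little more than half the minimum rate obtained by inducing at inoculation.

So I'll start washed cells at OD600 0.1 and add IPTG to 0.25 mM once log-linear growth appears, with over three doublings still available. Comparison wells get it immediately. I'll expect no response for two hours, and look for the lowest sliding-window rate around seven hours after the addition.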